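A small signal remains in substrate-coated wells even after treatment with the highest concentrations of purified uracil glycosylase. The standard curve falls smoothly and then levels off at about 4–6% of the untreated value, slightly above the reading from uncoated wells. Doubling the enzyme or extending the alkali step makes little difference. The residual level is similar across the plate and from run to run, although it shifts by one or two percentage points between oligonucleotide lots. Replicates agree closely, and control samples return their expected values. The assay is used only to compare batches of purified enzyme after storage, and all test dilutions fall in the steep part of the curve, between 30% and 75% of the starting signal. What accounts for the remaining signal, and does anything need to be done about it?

The remaining signal is most likely labelled oligonucleotide that cannot be cleaved, such as synthesis products lacking a usable uracil, perhaps with a few strands inaccessible on the surface. That fits both the resistance to extra enzyme or alkali and the shift between lots.

Nothing needs fixing. A floor of 4 to 6% is ordinary, your controls behave, and your test dilutions sit well above it.

Let the lower plateau float when fitting the standard curve, and keep each comparison within one oligonucleotide lot. When you change lots, run old and new together once with your reference enzyme. I'd only investigate if the floor climbed well beyond its usual range or the controls began to drift.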